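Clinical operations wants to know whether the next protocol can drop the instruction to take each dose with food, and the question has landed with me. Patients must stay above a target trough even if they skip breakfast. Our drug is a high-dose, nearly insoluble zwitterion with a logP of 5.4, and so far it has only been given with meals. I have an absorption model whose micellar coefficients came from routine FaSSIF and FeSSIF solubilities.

Those coefficients could make fasted troughs look falsely reassuring. Routine media lack oleic acid, which can roughly halve such a drug's fasted solubility and push fed solubility either way with pH. Evidence is sparse, so I will measure ours.

I need both media with and without oleic acid and cholesterol, fasted at pH 6.5 and fed at pH 5, 6.5 and 7. I will fit the standard and supplemented pairs separately and report troughs from each, provisionally favouring the supplemented fit. The meal instruction should stay until fasted clinical exposure supports removing it.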